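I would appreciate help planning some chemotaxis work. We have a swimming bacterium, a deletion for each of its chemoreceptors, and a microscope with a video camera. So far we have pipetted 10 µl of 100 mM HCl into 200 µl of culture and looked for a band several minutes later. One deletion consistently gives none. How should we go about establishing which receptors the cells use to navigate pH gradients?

The most important change is to watch the first seconds of escape while bulk pH stays constant. Your addition can acidify the whole chamber, so the bandless mutant may still flee gradients normally. Complementation, salt controls and buffering away the response would not reveal that.

1. Titrate fresh and spent medium. Read the pH at your mixed dose, which is 100 mM × 10/210, or 4.8 mM.
2. Load a microinjection needle with 25–100 mM HCl. Deliver about 0.4 picoliters per minute into 270 µl, adjusting pressure so flow does not displace cells.
3. Record at 30 frames per second from five seconds before insertion until 10–30 seconds afterward. Expect wild type to clear in around ten seconds and a motile, nonchemotactic control to stay uniform.
4. Subtract background, project 0.2-second blocks and count elongated tracks. Plot 100 × count / mean count before insertion. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.
5. Examine combined deletions alongside singles. This is essential, because one sensor can mask the loss of another. Faster escape suggests that the deleted receptor modulates the response.
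6. Add a known attractant, absent from the medium, to the needle. Acid-sensing cells should collect outside a clear zone, while specifically acid-blind cells should reach the tip.
7. Dilute the acid to compare thresholds at a fixed clearance radius, such as 60 µm. Cells encounter less than the needle concentration. Confirm with other acids and concentrated buffers above and below the medium's pH, since attraction to base may need different receptors.

Even loss of immediate escape does not prove direct proton detection. Keep your band result, which may reflect a real function during prolonged exposure. The two assays are known to disagree in one species, with acidification the plausible but unproven cause, so compare them in yours.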